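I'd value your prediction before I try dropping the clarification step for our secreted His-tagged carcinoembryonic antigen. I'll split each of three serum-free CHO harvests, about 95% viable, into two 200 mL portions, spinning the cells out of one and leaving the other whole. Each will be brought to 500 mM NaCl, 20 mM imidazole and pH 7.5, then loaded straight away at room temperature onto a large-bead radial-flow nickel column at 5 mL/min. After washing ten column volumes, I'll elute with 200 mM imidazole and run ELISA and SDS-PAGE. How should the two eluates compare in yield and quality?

The antigen is already in the medium, so both portions start with essentially the same amount available to bind. What matters is whether the cells obstruct the column or release enough material to spoil the product.

CHO cells are roughly 15 µm across, and a large-bead bed designed for unclarified feed has channels several times wider. At ordinary culture densities they occupy only a few percent of the volume at most. They should pass through at 5 mL/min, particularly if you keep the feed gently mixed.

The step I'd think hardest about is bringing live cells to 500 mM NaCl. That is strongly hypertonic, but it mainly shrinks them, and there is no detergent to dissolve their membranes. Loading 200 mL takes 40 minutes, and you are starting immediately with 95% viability. Substantial lysis would be much more plausible with a dying culture or a hold of many hours. Material from cells that were already dead is largely in both portions anyway.

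A little extra leakage shouldn't matter much. The salt and 20 mM imidazole suppress weak binding by host proteins and DNA, and ten column volumes should clear most remaining cells and soluble contaminants. CEA is also heavily glycosylated and fairly robust, so appreciable proteolysis in that time is unlikely. Any effect of the medium on nickel binding is shared by the paired portions.

I expect the two eluates to be very similar in yield and quality. ELISA recoveries should agree to within ordinary run-to-run variation, roughly 10–20%, and both gels should show the same broad CEA band, probably around 150–200 kDa for the full-length glycoprotein, with comparable minor bands. For harvests like these, you should be able to drop the spin.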